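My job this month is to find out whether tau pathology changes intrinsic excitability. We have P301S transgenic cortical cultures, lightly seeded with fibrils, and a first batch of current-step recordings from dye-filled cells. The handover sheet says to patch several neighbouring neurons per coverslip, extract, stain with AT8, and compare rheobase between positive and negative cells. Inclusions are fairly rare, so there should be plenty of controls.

Rare inclusions need not mean rare pathology. Extraction could strip seed-induced AT8 signal from many of my supposed controls, so their rheobase needs checking against unseeded P301S neurons.

Not every lab sees the same thing, so I will first stain seeded and unseeded coverslips without extraction. A clear AT8 difference means I leave extraction out and score diffuse or punctate early pathology separately from inclusions and baseline cells. High AT8 regardless of seeding means I score only the presence of inclusions, using MC1, pFTAA or extraction.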